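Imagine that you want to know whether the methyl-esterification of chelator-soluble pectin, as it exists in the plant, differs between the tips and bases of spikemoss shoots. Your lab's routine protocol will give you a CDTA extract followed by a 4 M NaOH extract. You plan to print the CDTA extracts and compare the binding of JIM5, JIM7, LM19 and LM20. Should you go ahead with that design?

The usual approach is to put pectin antibodies on CDTA alone, and its flaw is that it can miss much of the pectin signal. In Selaginella moellendorffii, most of that signal can turn up in NaOH, even with JIM5. If you were surveying which pectic epitopes these shoots contain, you would probe both extracts.

But look at what you are asking. You want the native methyl-esterification of the pectin that a chelator releases. Sodium hydroxide strips off those very esters. An antibody may bind the alkali extract beautifully, but that binding cannot tell you how esterified the polymer was in the plant. Adding it to your comparison would mix an effect of the solvent into your biology.

So handle tips and bases identically, print dilutions, and compare each antibody's unsaturated signal per equal starting mass. Describe the pattern as belonging to CDTA-soluble pectin, which is the pool you set out to examine. Leave the alkali extracts out and go ahead as planned.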